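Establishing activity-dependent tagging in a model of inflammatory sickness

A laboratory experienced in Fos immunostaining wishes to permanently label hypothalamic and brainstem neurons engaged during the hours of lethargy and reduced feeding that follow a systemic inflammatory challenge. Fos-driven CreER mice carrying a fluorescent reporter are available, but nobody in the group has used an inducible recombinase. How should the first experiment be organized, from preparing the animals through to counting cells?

Begin with a small pilot comparing lipopolysaccharide (LPS) with saline, using 4-hydroxytamoxifen (4-OHT) as the inducer. It confines tagging to several hours, whereas tamoxifen acts for a day or more.

Use adults carrying both alleles, balanced by sex. House them singly and habituate them to handling and IP injections for five days. On the labeling day, dissolve 4-OHT in warm ethanol, mix with 1:4 castor:sunflower oil, and evaporate the ethanol to leave 10 mg/ml. Protect it from light and use it that day.

Give LPS at 0.3 to 0.5 mg/kg IP early in the light phase, using one lot throughout. Handling and injection briefly activate stress-responsive neurons, which early 4-OHT can tag, whereas sickness lasts hours. The best delay for LPS is uncertain, so inject 4-OHT at 50 mg/kg either two or five hours later, with three or four mice per timing and matched saline controls that also receive 4-OHT. Add a 4-OHT-only group as a baseline, and two LPS mice given oil alone to measure leak. Record weight and food intake, monitor for hypothermia, and otherwise minimize disturbance. Treat bedding as hazardous.

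Perfuse after 10 to 14 days and cut 40 µm sections. Count blind at matched levels in the paraventricular and preoptic hypothalamus, area postrema, solitary nucleus and parabrachial nucleus, treating each mouse as one observation. Include NeuN, since inflammation can also tag non-neuronal cells.

Choose the timing at which saline approaches baseline while LPS labeling stays high, even if the other tags more cells. Check it against your usual Fos pattern, since late dosing can miss early responders, then expand to six to eight mice per group. If Fos is strong but tagging is poor, check 4-OHT dissolution first.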